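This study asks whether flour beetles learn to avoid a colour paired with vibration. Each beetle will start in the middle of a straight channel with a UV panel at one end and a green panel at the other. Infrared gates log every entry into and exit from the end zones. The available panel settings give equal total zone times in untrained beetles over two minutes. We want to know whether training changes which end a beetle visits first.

The existing settings will be recalibrated. Zone time combines how many beetles enter with how long they remain, so equalising it tends to dim the panel with longer visits until it loses the first choice. That bias could be mistaken for learning.

1. The primary outcome will be the first gate crossed within 60 s. Calibration and testing will both use this outcome and window.

2. Each panel will be shown alone, and we will record the fraction of entrants that leave. Unequal fractions will warn that entries and time need different settings. Speed of approach to a lone panel will not be used to predict choice.

3. Both panels will be shown at several intensity ratios, with ends counterbalanced. We will fit the fraction entering UV first against log ratio and adopt the ratio giving 0.5. We will also fit (tUV − tgreen)/(tUV + tgreen), where t is zone time, and note where it reaches zero.

4. Fresh beetles will be tested at the adopted ratio. We will accept it only if the 95% confidence interval for first entry lies within 0.40 to 0.60. Separately, we will plot the fraction in each zone every second. Curves that part and then cross will indicate opposing biases.

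5. If the two balance points differ, we will keep the entry match, since further adjustment would probably exchange one bias for the other. Trained beetles will be compared with the controls' measured first entries and time courses. If both outcomes must start balanced, we will try another colour pair.

6. Controls will receive the same light presentations without vibration, because exposure alone can shift preference.

The reasoning comes from limited evidence in walking honey bees, and matching on first entry is untested. Steps 2 to 4 will show which colour, if either, holds beetles longer and whether the match works.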